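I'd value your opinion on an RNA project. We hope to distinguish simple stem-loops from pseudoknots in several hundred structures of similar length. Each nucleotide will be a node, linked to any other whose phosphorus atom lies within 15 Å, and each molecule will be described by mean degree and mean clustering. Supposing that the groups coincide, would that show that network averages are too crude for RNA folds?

Everything those averages know would have passed through one distance criterion. Where such a criterion is too broad, distinct packings can acquire much the same connections, and where it is too strict, little but the chain survives. Failure at one value therefore leaves the statistics themselves largely untested.

Your 15 Å limit could be hiding a difference, in which case you would abandon usable descriptors. That is only a suspicion for RNA, but proteins give grounds for it.

All-α and all-β proteins overlap on these averages at the usual Cα cutoffs of 7–8.5 Å, which invites blaming the loss of sequence separation. Yet they separate near 5.5 Å, probably because helices then form triangles and sheets form few. By 5.0 Å that narrow window has collapsed. Those distances won't transfer, so do your own sweep, in fine steps from networks that are barely more than backbone to beyond 15 Å. Select a cutoff on training molecules and test it on held-out RNA families. A useful window, if there is one, should show up there. Attribute any remaining overlap only to the distances you tried.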